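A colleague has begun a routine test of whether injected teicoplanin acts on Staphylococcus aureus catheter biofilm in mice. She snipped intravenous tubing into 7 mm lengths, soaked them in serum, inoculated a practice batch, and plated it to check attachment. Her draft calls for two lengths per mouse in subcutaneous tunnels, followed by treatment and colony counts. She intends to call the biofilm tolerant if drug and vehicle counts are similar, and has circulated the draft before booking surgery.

The attachment check is sound, but similar counts from these implants would not establish tolerance. Her pieces are still tubes. Once buried, they will have no flow, and host cells and tissue will pack their openings. Teicoplanin could work wherever it reaches and still leave a large interior population to be harvested at the end.

She should prepare a fresh batch, cutting each length into two troughs before inoculation, and repeat the attachment check on those. Each trough should go into its tunnel concave side down, so that the former lumen rests directly on tissue. Controls need the same handling, and she should inspect every piece for flipping or overlap before closing the wound.

I would also ask for a small pilot with vehicle and a reference drug, since the improvement from opening is uncertain and responses can vary between runs. Intraperitoneal vancomycin at 55 mg/kg twice daily for five days is a reasonable choice for S. aureus alone. If that fails, she should examine plugging and compare troughs with tubes before blaming the biofilm.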